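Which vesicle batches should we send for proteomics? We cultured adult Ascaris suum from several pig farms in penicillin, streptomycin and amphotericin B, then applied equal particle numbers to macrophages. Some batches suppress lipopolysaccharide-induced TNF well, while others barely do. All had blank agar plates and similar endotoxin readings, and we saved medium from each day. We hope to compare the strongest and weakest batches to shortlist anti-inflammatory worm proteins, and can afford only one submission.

Particle counts and cytokine readings from gut worm cultures can include a contribution from mycoplasma. It can survive your drugs, escape both your checks and travel with vesicles through purification. A weak batch might thus deliver fewer true vesicles per dose, plus bacterial lipoproteins that raise TNF through TLR2. The size of this distortion is unknown, so resolve it before ranking anything.

1. Run mycoplasma PCR on each saved sample. Exclude batches containing a positive or untestable harvest. Repurifying will not reliably rescue them.
2. Prepare replacements with ciprofloxacin present from the outset. Use four washes of 15 minutes, then three of one hour, in fresh 0.9% saline at 37 °C. Each should contain ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL.
3. Halve all four concentrations for culture in serum-free RPMI, and maintain them at each daily change. Stop within three days, before the worms decline.
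4. Screen every day's medium for mycoplasma and plate it. Pool only material that clears both tests, after checking that activity is comparable across days.
5. Isolate all batches the same way. Either size exclusion or ultracentrifugation will do, and counts should be labelled as particles.
6. Assay the final stocks for endotoxin. Calculate exposure as stock concentration times added volume divided by final well volume.
7. Repeat the macrophage assay with vesicle-only, vesicle-depleted and processed worm-free controls.

If reproducible differences remain, submit the strongest and weakest clean batches, all prepared under the same drug regimen. If they disappear, you have no sound contrast from which to shortlist proteins.

The regimen has been worked out in only one laboratory, and whether the drugs alter vesicles is unresolved. Before spending your budget, compare activity in PCR-negative cultures kept with and without ciprofloxacin.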